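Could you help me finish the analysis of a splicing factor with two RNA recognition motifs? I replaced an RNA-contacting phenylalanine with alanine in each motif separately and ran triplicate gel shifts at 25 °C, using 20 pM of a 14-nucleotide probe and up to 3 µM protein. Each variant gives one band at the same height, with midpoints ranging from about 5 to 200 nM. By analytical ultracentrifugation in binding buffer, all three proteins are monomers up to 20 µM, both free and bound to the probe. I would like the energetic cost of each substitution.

You can fit these curves and compare the constants in the ordinary way. Such comparisons become misleading when a protein self-associates and a mutation changes how many copies gather on the RNA. Your variants remain monomeric, free and bound, well beyond the highest concentration on your gels. You are comparing like with like and need no further sizing.

1. Quantify the free and shifted bands in every lane, subtract local background, and calculate fraction bound as bound/(bound + free). Use exposures in which neither band saturates the detector.

2. Fit each titration to f = fmax[P]/(Kd + [P]), where f is fraction bound and fmax is the plateau. Your probe is far below even the lowest midpoint, so total protein is a good substitute for the free concentration, [P].

3. Inspect the residuals and check that each curve levels off. Your top concentration is about fifteen times the weakest midpoint, which should define the plateau adequately. As with any equilibrium measurement, make sure that the incubation was long enough for the midpoint to stop moving and that protein stocks were quantified consistently.

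4. Calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for each substitution. At 25 °C, RT is 0.592 kcal/mol, so a tenfold loss of affinity costs about 1.4 kcal/mol. Positive values mean weaker binding.

5. Estimate uncertainty from the replicates. Find the standard error of the mean ln Kd for each protein, add the squared mutant and wild-type errors, take the square root, and multiply by RT.

6. Present the curves with a table of Kd and ΔΔG, stating the buffer, temperature and monomeric state.

Describe each value as the binding energy lost through that substitution. A motif lacking one phenylalanine may retain other RNA contacts, so the number need not represent everything that the motif contributes.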